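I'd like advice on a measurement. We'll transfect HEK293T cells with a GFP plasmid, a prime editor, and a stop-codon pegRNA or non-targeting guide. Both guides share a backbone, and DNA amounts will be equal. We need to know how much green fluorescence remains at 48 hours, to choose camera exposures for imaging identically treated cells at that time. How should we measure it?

Unequal DNA loads are what people usually query, but you have matched those.

Only one group has an enzyme stationed at the gene, and that kind of design lumps the effects of being there together with the effects of doing the job. Indeed, a targeted nickase can dim a reporter with no edit and no loss of mRNA, so dimming tends to overstate editing efficiency.

That becomes an error only when you assign the dimming to a cause. Your camera receives the same light whichever process removed the rest, and your imaging cells will experience the same treatment. Simply image pilot wells at 48 hours with the intended optics, subtract the blank, and compare green intensities. Choose exposures that keep dim cells above noise without saturating the bright ones.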